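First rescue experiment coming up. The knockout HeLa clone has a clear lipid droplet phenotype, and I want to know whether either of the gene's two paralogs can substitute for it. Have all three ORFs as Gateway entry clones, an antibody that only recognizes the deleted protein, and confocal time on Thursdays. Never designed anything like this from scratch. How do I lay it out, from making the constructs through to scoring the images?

Recombine all three ORFs into one doxycycline-inducible lentiviral destination vector with a shared HA tag, so you can compare levels. Tag away from targeting sequences, and check stop codons first.

Make selected knockout pools carrying each ORF or empty vector, plus parental cells with empty vector. Titrate doxycycline (10 to 1,000 ng/mL, 48 hours) until your antibody shows endogenous levels of the original protein, then match the paralogs by HA. If one stays too low, try a vector with a different 5′ UTR, since a backbone can limit one ORF more than another. Confirm that the original rescues, or suspect the tag or clone.

Seed Friday, induce Monday and fix Wednesday in 4% paraformaldehyde. Stain with BODIPY 493/503, DAPI and anti-HA, using saponin to preserve droplets. Image Thursday with fixed settings.

Score droplet number and area blind in about 100 cells per condition, comparing means from three independent experiments.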